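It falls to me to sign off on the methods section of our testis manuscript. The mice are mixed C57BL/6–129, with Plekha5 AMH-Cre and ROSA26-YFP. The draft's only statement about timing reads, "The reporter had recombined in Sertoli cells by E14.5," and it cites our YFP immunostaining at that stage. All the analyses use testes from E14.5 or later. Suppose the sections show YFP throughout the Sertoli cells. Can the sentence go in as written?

I know this driver can act sooner than expected. On this background it labels essentially all Sertoli cells by E12.5, when protein from floxed Nr5a1 is still present, and that protein is gone at E13.5. This causes trouble if someone takes a later date as the onset, or calls E12.5 a pre-recombination baseline because the protein still stains.

Does our sentence do either? It says "by E14.5", which is an upper bound. If Cre acted at E12.5, or earlier still, the reporter had recombined by E14.5 all the same. We make no claim about when activity began or when a protein disappeared, and no analysis relies on an earlier stage being untouched.

Results differ between labs, so the statement should rest on our own animals. I will make the ordinary check that the cited sections are from our colony, are staged at E14.5 and show YFP in Sertoli cells. Younger embryos could tighten the bound but could not make it false. With those sections confirmed, I will approve the sentence unchanged.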